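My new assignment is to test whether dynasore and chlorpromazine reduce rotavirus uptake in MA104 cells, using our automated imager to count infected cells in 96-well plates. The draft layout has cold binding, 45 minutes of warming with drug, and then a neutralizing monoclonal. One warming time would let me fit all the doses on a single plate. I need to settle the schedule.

I can't justify 45 minutes yet. Human metapneumovirus in BEAS-2B cells mostly escapes antiserum inside ten minutes, whereas an astrovirus in Caco-2 cells takes an hour or two to get halfway, depending on the antibody. Neither tells me about rotavirus. Sampling too early would leave little signal, and sampling too late could let slowed virus catch up.

I'll start with vehicle only, warming separate plates for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes. Each gets wells with and without our monoclonal, and the ratio of infected cells gives the escaped fraction. Substantial infection despite antibody at zero means fixing the cold handling or the antibody and repeating.

I want warmed points below and above half before interpolating. If five minutes is too late I'll go shorter, and if the curve finishes low or rising I'll go longer.

The drug plates will get an identical antibody step, and I'll check any fold change in escape with an antibody-free entry assay. The vehicle series goes first, and its half-time will set the dose plate's schedule.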